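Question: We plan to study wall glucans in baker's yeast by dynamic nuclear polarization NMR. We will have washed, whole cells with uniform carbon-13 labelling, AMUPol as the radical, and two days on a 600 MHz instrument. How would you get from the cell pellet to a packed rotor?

Best answer: Your reagent has to travel into a thick wall, and such layers can hold back even small molecules, leaving their targets underreported. In algae, two dyes supplied together can end up marking different vesicles, probably because the wall delays one more. Your radical might likewise lag outside the glucans, costing you the sensitivity to see them.

A long, cold incubation helps those dyes, but don't count on waiting. Filamentous mycelium can show no enhancement however long it is mixed, yet about thirtyfold once ground in the radical solution. For yeast this is only a suspicion, so test it.

Give two 5 mg portions 50 µL each of 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). Stir one and grind the other for 10–15 minutes. Compare microwave on/off ratios at the wall's 99–105 ppm peaks, and adopt grinding if it wins.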